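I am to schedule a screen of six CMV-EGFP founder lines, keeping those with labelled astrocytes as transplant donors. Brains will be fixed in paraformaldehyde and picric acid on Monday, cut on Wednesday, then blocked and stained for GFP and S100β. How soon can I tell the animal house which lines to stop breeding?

That irreversible decision would rest on something failing to bind in crosslinked material. Targets with concealed sites look absent. Some histidine-tagged proteins slip through nickel columns although plenty is loaded, possibly because the tag is buried. My equivalent is GFP, probably masked by fixation, and I could discard a perfectly good donor line.

Bright neurons won't reassure me, since expressing astrocytes can stain poorly right beside them. I'll add a paired run. Before blocking, alternate sections get 0.1 M Tris, pH 8.0, with 50 mM glycine, at 80°C for 15 minutes. Their neighbours stay unheated, and transgene-negative tissue goes through both treatments. I'll set the decision date after that comparison, and reject a line only if its astrocytes remain negative with heating.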